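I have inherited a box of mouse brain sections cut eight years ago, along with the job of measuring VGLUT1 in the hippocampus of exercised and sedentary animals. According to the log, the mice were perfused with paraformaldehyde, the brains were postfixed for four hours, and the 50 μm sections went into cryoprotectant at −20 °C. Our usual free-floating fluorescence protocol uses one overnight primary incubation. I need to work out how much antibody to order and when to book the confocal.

Eight years makes me pause. Human brain left in fixative that long can label weakly, or only at its surfaces, even after three days in primary, and VGLUT1 can be one of the awkward targets. With that material I would reduce autofluorescence under ultraviolet light and allow two or three 72-hour rounds of fresh antibody before giving up.

But the relevant time is the time spent in fixative, and the log says four hours. Since then these sections have been in cold cryoprotectant, which does not keep cross-linking them. They are ordinary, lightly fixed mouse sections, just what our protocol was written for. I have no reason to double the antibody order or set aside eleven days.

I will rinse out the cryoprotectant, block, incubate overnight once and add secondary the next morning. Both groups will go in the same batch with a no-primary control, and I will image them blind at matched settings after my normal quality check. I am ordering enough for one incubation and booking the confocal for the day after mounting.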